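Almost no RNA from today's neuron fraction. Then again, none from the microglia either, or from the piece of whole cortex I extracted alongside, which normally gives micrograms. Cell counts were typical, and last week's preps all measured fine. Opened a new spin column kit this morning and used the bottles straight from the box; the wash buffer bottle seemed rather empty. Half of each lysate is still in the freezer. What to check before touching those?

Check whether ethanol was added to the wash buffer. Most kits ship it as a concentrate in a partly empty bottle, and without ethanol it washes the RNA off the column, which would explain losing even the cortex.

- Add the volume of 96 to 100% ethanol on the label, adjusted for any concentrate used, and mark the cap. Check every wash bottle.
- If it was already added, confirm that you mixed the specified ethanol into the lysate before loading, since binding needs it too.
- If both were right, measure one of last week's RNAs to check your assay.

Then extract spare cortex, saving the flow-throughs, and thaw the frozen halves only once you get micrograms again. If the test fails, use another kit lot or TRIzol LS.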